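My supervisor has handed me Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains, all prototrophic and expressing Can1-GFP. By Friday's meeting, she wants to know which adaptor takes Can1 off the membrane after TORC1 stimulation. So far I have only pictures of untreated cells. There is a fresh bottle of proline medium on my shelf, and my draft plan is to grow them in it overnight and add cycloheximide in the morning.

Proline offers a low TORC1 baseline, but cycloheximide can then internalise Can1 without any of these adaptors, hiding the requirement. Evidence for that is limited, so I will keep a proline set for comparison.

My main cultures will use 10 mM ammonium sulfate at pH 6.1, without arginine, lysine or histidine, which could recruit Art1. Cycloheximide still stimulates TORC1 there. After three hours at 50 µg/mL, I will compare membrane-to-interior mean fluorescence against untreated cells. I expect a fall in wild type and art1Δ, but essentially none without Bul1/2.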